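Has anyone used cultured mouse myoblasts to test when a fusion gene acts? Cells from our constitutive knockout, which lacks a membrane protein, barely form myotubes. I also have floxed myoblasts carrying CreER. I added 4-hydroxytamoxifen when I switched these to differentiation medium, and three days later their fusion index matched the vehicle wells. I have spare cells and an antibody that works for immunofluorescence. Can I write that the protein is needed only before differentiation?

You cannot say that yet, because your cells may have fused while they still had the protein. Adding the drug activates Cre, but recombination takes time, misses some nuclei and does nothing to existing protein. Immunologists meet the same problem with PLZF-Cre, which can delete the required gene Il2rb without reducing iNKT cells.

Start with a time course covering the medium switch, early differentiation, the onset of fusion and mature myotubes. Measure recombination at each point, ideally through a reporter in the floxed locus, or otherwise by quantitative PCR on separated populations.

The decisive measurement is protein at those same points. Using constitutive knockout cells for background, calculate (deleted-cell intensity − background) / (stage-matched vehicle intensity − background). Expect failed fusion only if most cells have run out before they fuse. A blank stain on day three cannot establish that.

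Next, follow deleted and intact cells within each culture. If deleted nuclei become scarcer in later stages, escapees may be favoured. If they become commoner, deletion is probably ongoing and tolerated. Bear in mind that intact nuclei can supply protein to a shared myotube.

Check a downstream target as well, and assay the protein's activity directly if you can. A weaker marker does not by itself imply a fusion defect.

Include the constitutive knockout in every run, confirming that it is otherwise healthy and expresses differentiation markers. You could also treat floxed cells earlier and let the protein clear before switching medium. That schedule needs the same measurements, plus treated CreER cells without the floxed allele. If you later add the gene back, match its normal timing, since premature expression can cause its own defects.

For now, write that fusion tolerated this treatment schedule. As long as protein remains, you cannot separate an earlier requirement from an ongoing one met by leftovers. How fast your particular protein clears has to be measured.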